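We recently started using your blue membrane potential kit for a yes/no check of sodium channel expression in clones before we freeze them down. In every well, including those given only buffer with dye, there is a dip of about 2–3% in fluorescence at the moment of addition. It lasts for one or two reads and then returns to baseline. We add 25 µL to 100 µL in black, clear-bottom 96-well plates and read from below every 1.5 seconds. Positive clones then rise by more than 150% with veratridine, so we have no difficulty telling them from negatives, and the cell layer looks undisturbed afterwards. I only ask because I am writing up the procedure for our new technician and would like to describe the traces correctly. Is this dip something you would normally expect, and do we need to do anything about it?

Yes, a small, brief dip at the moment of addition is normal, and you do not need to do anything about it. It appears in the buffer controls, clears within a few seconds and is tiny beside a rise of more than 150%, so it cannot affect your yes/no decision.

It is an addition artefact. Dispensing 25 µL into 100 µL briefly disturbs the liquid and its meniscus, and mixes the dye just above the cells, which slightly changes the light reaching the detector. The prompt return to baseline and the intact cell layer show that your dispensing is gentle enough, so I would keep the present volumes and settings.

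For the procedure, you could write: "A dip of about 2–3% normally occurs in all wells at the moment of addition and lasts for one or two reads. This is caused by the liquid addition and should be ignored. Positive clones then show a large rise with veratridine, typically more than 150% above baseline, while negative clones and buffer controls remain near baseline."

If the software calculates the response, have it average the reads before addition for the baseline and compare the later peak with that. A maximum minus minimum calculation would include the dip and give negative wells a small apparent response, although that would not change your calls.

It would help your technician to see one example figure with a positive clone, a negative clone and a buffer control overlaid, with the dip labelled. I would also include a known positive and the untransfected parental line on each plate, so that a failed veratridine addition is never mistaken for a batch of negative clones.

The only dip worth reporting is one that is much larger than usual or does not recover. In that case, the technician should look for a bare patch in the cell layer and check that dye was included in the addition buffer.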